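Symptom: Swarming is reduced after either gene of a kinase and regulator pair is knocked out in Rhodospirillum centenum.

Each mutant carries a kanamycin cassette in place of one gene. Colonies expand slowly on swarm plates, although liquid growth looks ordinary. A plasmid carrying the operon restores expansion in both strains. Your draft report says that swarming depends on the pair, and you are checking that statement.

Delete both genes in the same strain before keeping that statement. Cells lacking the entire pair may swarm well even when both single mutants fail. An unpartnered kinase can pass phosphate to other regulators, and an unpartnered regulator can remain phosphorylated by other donors. The operon plasmid would correct these faults as readily as a true loss of function.

Make the double deletion unmarked and in frame, and rebuild the singles likewise, because cassettes can alter neighbouring gene expression. Plate the wild type and all three mutants with empty vector, beside mutants complemented at near-native levels.

Keep your statement if the double swarms poorly and recovers with both genes. Withdraw it for these conditions if the confidence interval against wild type excludes a meaningful loss of swarming. An interval covering both no change and a meaningful loss calls for more replicates.

Interference by a leftover partner is only thinly documented, so test it before offering it as the explanation. Put each gene back alone into the double and look for renewed poor swarming.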